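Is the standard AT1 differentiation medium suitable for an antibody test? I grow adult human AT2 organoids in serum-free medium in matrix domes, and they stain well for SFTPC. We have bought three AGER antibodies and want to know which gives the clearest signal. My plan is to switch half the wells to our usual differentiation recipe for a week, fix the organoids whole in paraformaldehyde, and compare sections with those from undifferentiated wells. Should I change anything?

AGER staining appears in these cultures when LATS inhibition activates YAP and pushes AT2 cells toward an AT1 identity. The usual recipe also withdraws Wnt activators and growth factors, giving strong AT1 markers and loss of SFTPC staining.

That combination causes trouble when you need living single cells, because adult organoids can become compact, vacuolated and difficult to dissociate without damage. For sorting or single-cell sequencing, you would add the inhibitor to complete expansion medium and accept a mixed culture. You are fixing the organoids whole, however, so nothing has to survive digestion. Strong marker expression is what you need, and your plan is right.

1. Expand the organoids for about ten days, using the same donor and passage for all wells.
2. Rinse half the wells and switch them to your usual withdrawal medium with LATS inhibitor. If you have no established dose, 10 µM TRULI is a starting point.
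3. Keep the other wells in expansion medium with vehicle as your AT2 comparison.
4. Feed both sets every two to three days for the week. The differentiated organoids may look smaller and denser.
5. Fix both sets identically in 4% paraformaldehyde, then wash, embed and section them by your normal procedure.
6. Stain neighboring sections with each AGER antibody over a short dilution series, following the supplier's advice on antigen retrieval. Include SFTPC, a nuclear stain and a control without primary antibody.
7. For each antibody, image differentiated and undifferentiated sections at identical settings.

Choose the antibody that gives clear membrane staining in differentiated organoids with little background in the controls. If you have adult lung sections, check that it also outlines the thin alveolar lining. Do not reject an antibody because the positive organoid cells are not flat, as they can express AGER strongly without taking on that shape.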